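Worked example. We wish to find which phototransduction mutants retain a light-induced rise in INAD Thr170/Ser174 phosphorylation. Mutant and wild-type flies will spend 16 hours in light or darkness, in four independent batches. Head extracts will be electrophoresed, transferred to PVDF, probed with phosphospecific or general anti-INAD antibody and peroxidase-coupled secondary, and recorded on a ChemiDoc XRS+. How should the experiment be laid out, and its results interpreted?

The informative comparison is light against darkness within each genotype, since a mutant may change its baseline phosphorylation or its INAD content without losing the response. Each batch should therefore include both conditions for every genotype, with flies matched for age and eye pigmentation. Dark samples should be collected under dim red light, and all heads frozen promptly and extracted under conditions that stop phosphatases.

One possible distortion is a signal that fails to scale with protein. Saturation could flatten a real rise, but it would have to be severe to erase a clear one. The ChemiDoc has a wide working range and flags saturated pixels, and a short dilution series of illuminated wild-type extract will reveal substrate depletion or membrane overloading. With loading kept in that range, this is unlikely to change which mutants respond.

A second concern is that some mutants lose INAD or photoreceptor material during prolonged illumination. This could reduce the raw phosphospecific band substantially, but the general antibody measures that loss and allows correction. It prevents interpretation only when too little INAD remains to quantify.

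The experiment should work as planned. Each mutant's light and dark samples should run side by side, with the wild-type pair on the same gel and matched blots for the two antibodies. The phosphospecific signal is divided by total INAD, and the light and dark ratios are compared within each batch. A reproducible rise means that the mutant retains the response, and its size relative to wild type shows whether retention is full or partial. Low values in both conditions, with adequate INAD and a responding wild type, indicate that the gene is needed for the rise, directly or indirectly. High values in both indicate constitutive phosphorylation. These conclusions apply to the state reached after 16 hours.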